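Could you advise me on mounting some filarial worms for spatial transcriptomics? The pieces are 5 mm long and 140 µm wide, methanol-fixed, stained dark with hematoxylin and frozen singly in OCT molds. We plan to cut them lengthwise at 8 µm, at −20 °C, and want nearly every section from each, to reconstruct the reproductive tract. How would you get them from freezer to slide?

Most people fear trimming through so small a worm without seeing it, but your stain will make it visible against the OCT.

I would think more about its proportions. Whenever something long and thin is positioned by way of its container, any angle between the two goes uncorrected. That angle produces an offset that grows with length, and can easily exceed the object's whole thickness.

Here you can square the block to the blade, but the worm may have frozen slanted inside it. One degree puts one end about 87 µm deeper than the other, reducing some 17 full-length sections to six. At 1.6° there are none, and your reconstruction would have to be made from scraps.

So don't assume that the worm is parallel to the mold bottom. Re-embed it on a surface that the blade has made. Freeze plain OCT on the chuck, section it until you have a flat area larger than the piece, then lock the head and mark the chuck's rotation. Recover the worm, keeping it cold and removing as much old OCT as you can. Lay it down with its whole length touching, cover it with a little chilled OCT, and freeze at once without melting the bed. Retract the head, reseat the chuck at its mark, let the temperature settle, and collect from the first trace of tissue.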